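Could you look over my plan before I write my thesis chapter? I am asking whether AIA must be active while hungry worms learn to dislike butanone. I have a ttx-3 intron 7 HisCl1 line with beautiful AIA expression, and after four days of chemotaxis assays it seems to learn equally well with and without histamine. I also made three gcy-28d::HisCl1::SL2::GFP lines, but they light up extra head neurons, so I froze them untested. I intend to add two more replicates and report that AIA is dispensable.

That report could dismiss a neuron that helps the animal learn. Acute silencing with an AIA-restricted driver can leave aversive learning intact, probably because other neurons compensate. Your frozen lines may silence those partners too, so thaw them and work inward from a defect.

1. For each line, score the fraction of animals with GFP in every labeled neuron. Patterns differ widely among gcy-28d transgenes. Keep lines with dependable AIA expression plus additional cells, such as AVF and ASI.

2. Condition food-deprived worms for 90 minutes in four buffers: plain, 1 mM butanone, 10 mM histamine, and both. Wash three times and assay on plates without histamine. Test the odor-by-histamine interaction by two-way ANOVA. A usable line learns normally without histamine and stays attracted to butanone after histamine alone.

3. Now do the decisive experiment. In a line whose learning fails on histamine, express sense and antisense HisCl1 RNA from the long ins-1 promoter, injecting the two plasmids at equal concentrations. This spares AIA while the other cells remain silenced. If learning comes back, AIA is implicated. Use unc-4 to ask the same question of AVF.

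4. Double-stranded RNA can travel, so knock down GFP with those promoters and see which cells lose fluorescence. ASI is faint and hard to judge, and ins-1 may affect it too.

5. Run restricted drivers alongside, singly and combined. Set aside any combination that learns poorly without histamine.

6. Cross-check with gcy-28d::unc-103(gf), scoring its expression as well. A defect adds support, but it could reflect chronic silencing or unseen expression elsewhere, and it says nothing about timing.

If sparing AIA rescues learning, write that a circuit including AIA is needed for aversive butanone learning. Add that its partners are unidentified and that your ttx-3 line might simply silence AIA less strongly.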